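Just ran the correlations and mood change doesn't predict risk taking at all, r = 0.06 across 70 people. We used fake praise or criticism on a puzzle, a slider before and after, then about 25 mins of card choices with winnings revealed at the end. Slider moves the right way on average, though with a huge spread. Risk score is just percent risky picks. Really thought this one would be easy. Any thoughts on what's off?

My best guess is that the mood wore off before most of the choices were made. Feedback inductions often fade within five to ten minutes, so a 25-minute average could bury an early effect. Plot risky picks by condition in five-minute bins, and test condition by time in a mixed logistic model. An early gap that closes would support this, though treat it as exploratory. Next time, put the key choices in a block of about five minutes straight after the first feedback, preregister that as the primary test, and keep winnings hidden until the end. A fresh puzzle and feedback before later blocks may restore the mood without restoring its effect on repeated card choices, so use those blocks for secondary trials.

The correlation is also a weak test. Subtracting one slider from another gives a noisy score, and your huge spread may be partly measurement error. Compare praise with criticism directly, since that's what you manipulated, and check the induction by predicting post mood from condition plus baseline. Averaging three or four mood items would help. Ask about anger and anxiety separately, because criticism can produce either and they can push risk taking in opposite directions. Look at any debrief notes for disbelief too; if it was common, use a puzzle where people can't judge their own performance.

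Percent risky picks could also be hiding things if many choices had an obviously better option. Check for people near 0 or 100%, correlate odd and even trials for reliability, and see whether the groups separate on cards with similar expected values. Concentrate future trials there, and add a short baseline block to account for people's usual appetite for risk.

It's also possible that nothing is off. Your r of 0.06 has a 95% interval of roughly -0.18 to 0.29, which includes both zero and the modest effects typical of mood studies. Detecting d = 0.4 with 80% power takes about 100 per group.

Before recruiting that many, pilot the shorter blocks on about 20 people, rating mood at both ends of each block. If the separation doesn't last, switch to film clips with music continuing through the choices. In the full study, plot choices by block too, since ratings can't show whether the effect on risk lasted.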